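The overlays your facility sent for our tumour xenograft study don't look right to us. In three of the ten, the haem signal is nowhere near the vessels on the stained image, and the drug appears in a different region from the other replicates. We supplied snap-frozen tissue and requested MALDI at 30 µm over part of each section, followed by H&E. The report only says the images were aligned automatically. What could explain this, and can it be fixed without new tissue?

The likeliest explanation is that our automatic alignment put those three maps in the wrong place, which can be fixed without new tissue. Partial maps can match the wrong area or end up rotated or mirrored, and having both haem and drug out of place fits that. Please set those overlays aside for now.

The quickest check is to compare each placement with the acquisition region recorded on the slide image before MALDI, and with any laser marks in the tissue. We can then realign using those records and anatomical landmarks, keeping haem and drug out of the fitting so they don't bias it. We'll also look for mapped tissue lying over bare glass, which a common matching score, mutual information, can count as agreement. If that happened here, a score that penalises this pairing may help, checked against the same records.

We should also confirm that each map was paired with the right H&E, and that it shows the same section. A file mix-up only needs correct pairing, whereas vessels can really differ between neighbouring sections.

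If placement proves correct, the difference may be biological. Haem also marks haemorrhage, and drug distribution varies with perfusion and necrosis, so a pathologist should review those areas.

Please send us the three sample IDs. We'll check all ten and return overlays with the measured regions outlined and alignment errors stated. If any remain uncertain, another section from the remaining frozen tissue would be the fallback.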